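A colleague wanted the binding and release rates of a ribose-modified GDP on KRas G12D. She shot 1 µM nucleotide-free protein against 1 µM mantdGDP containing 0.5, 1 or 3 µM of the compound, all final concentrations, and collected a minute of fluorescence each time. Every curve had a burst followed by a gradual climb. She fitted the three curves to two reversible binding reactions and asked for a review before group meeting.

Most people would begin with those two reactions, but they leave compound release as the only explanation for an extra phase. Empty KRas can produce one itself, behaving as though 20–30% of it must slowly convert before binding. Ignoring this should inflate the compound's on-rate and, if conversion is slower than replacement, depress its off-rate. These biases are predicted, and the state is inferred from fitting, so she needs to test her own batch.

The missing measurement is a full minute of protein and mantdGDP without compound, in the same Mg²⁺ buffer. She should fit it to one-step binding by numerical integration and look for a rise beyond that curve. A good double-exponential fit would prove nothing, because equimolar binding already has a long tail.

If the extra rise appears, she should add N ⇌ R, where only R binds nucleotide, with forward rate ka and reverse rate kb. She should start a fraction ka/(ka + kb) as R and refit all four curves with shared constants. If one-step binding describes the control, her original model stands.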